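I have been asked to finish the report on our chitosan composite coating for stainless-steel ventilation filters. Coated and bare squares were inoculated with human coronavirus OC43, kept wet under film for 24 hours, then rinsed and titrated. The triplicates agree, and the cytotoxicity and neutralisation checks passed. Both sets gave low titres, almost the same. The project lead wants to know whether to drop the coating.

Most people would subtract coated from bare and call the coating inactive. But bare steel filter can itself cut recoverable OC43 by four log or so over a wet day, hiding a working coating. I'll repeat with three empty plastic dishes, treated and timed identically. In mean log titres, plastic minus bare separates the steel's effect from natural decay. If that gap is large, I'll retest with 75 µL dried uncovered in the safety cabinet for about three hours, crediting the coating with bare minus coated only if bare stays near plastic.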